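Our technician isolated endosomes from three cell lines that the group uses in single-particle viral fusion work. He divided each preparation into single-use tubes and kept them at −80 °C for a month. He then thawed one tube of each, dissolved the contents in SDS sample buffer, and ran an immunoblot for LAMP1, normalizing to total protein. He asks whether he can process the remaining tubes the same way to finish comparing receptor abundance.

These endosomes go into SDS sample buffer, so they never have to spread into a bilayer. Freezing is a concern when thawed vesicles are used to make supported planar membranes, which can be malformed and dock virus without allowing fusion. For that purpose, they should stay at 4 °C and be used within two weeks. An immunoblot only requires the protein to be preserved, and single-use tubes at −80 °C are standard for that. His procedure is appropriate, and he should process the remaining tubes as planned.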